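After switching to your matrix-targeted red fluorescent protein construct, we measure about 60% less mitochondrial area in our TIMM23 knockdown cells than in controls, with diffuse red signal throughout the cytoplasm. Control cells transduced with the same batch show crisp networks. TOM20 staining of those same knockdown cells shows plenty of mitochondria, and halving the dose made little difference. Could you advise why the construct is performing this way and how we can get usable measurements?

The likeliest explanation is that the knockdown is blocking import of the reporter. Its matrix-targeting presequence needs the TIM23 complex, so unimported protein stays in the cytoplasm and poorly labelled mitochondria drop out of your segmentation. Your TOM20 staining and crisp controls fit this, and lowering the dose would not restore import. Please don't interpret the 60% as mitochondrial loss.

For usable measurements now, segment your TOM20 images, since TOM20 insertion does not need TIM23. Use identical acquisition and analysis settings across conditions, and normalise mitochondrial area to cell area. Some real fragmentation may remain.

For live imaging, switch to an outer membrane reporter, such as a fluorescent protein carrying the OMP25 C-terminal anchor. Keep expression low to avoid clustering, and check it once against TOM20. Avoid measuring area with TMRM or MitoTracker Red, because their uptake depends on membrane potential, which may also have fallen.

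To confirm the cause, measure the ratio of red signal inside and outside the TOM20 mask, which should drop in knockdown cells. A blot may also show the slightly larger, uncleaved precursor. If you need a matrix label, express it from an inducible promoter and switch it off before knockdown, although the signal will dilute as cells divide.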